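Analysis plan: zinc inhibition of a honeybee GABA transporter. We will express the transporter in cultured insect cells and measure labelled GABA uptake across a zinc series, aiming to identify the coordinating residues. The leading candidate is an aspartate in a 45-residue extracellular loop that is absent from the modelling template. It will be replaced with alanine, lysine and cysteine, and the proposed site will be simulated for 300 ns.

The candidate sits in a long loop with no template, so its modelled position is unreliable even if the simulation is stable. Lysine and cysteine shifts will not confirm it. In cultured cells, both substitutions weaken zinc potency severalfold at a human dopamine transporter position that tolerates alanine and probably does not coordinate zinc. We will assume that the bee protein could mislead similarly.

After verifying surface expression and basal uptake, we will apply 0–10 mM zinc chloride with a 5-minute preincubation, alongside wild type and a known-ligand mutant if available. Data will be corrected for nonspecific uptake, normalized to zero zinc and fitted with one or two components. High-affinity IC50 and maximal inhibition will be reported separately from background inhibition.

Since findings differ between laboratories, we will check any zinc-bound experimental structure, accepting about 2–2.5 Å as support for contact. Without that support, an unchanged alanine curve will leave the aspartate unassigned. We will then revisit the model, screen other external histidines and acidic residues with alanine, and pursue those that diminish high-affinity inhibition.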